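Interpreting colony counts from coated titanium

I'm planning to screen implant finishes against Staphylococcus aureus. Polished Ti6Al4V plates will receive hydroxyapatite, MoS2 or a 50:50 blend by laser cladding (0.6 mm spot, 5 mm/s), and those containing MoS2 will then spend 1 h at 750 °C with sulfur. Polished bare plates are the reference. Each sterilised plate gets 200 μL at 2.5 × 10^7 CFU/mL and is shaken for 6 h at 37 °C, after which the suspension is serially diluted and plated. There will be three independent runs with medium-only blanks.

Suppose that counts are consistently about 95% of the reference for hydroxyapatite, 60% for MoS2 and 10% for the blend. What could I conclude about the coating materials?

I start with 5 × 10^6 cells per plate and count only those left in suspension, so my first worry is that rough, clad metal traps cells that polished metal doesn't. A square centimetre holds roughly 10^8 cocci as a monolayer, so there is room, but the texture would have to capture 90% of a shaken, possibly growing population. Hydroxyapatite is clad with the same settings and loses only 5%, while MoS2 shares the furnace step too and still leaves six times as many cells as the blend. The textures won't be identical, but roughness is an unlikely explanation for that gap.

Next I wonder whether growth saturates. In broth, five or six doublings would bring the reference to roughly 10^9 CFU/mL, which takes only about three or four hours. A plateau would let mildly inhibited cultures catch up, so it could hide a small hydroxyapatite effect but would not invent the blend's advantage. It also means that 10% of the reference could still exceed my inoculum.

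Finally, I consider what processing leaves behind. A coating of roughly 10 mg sits under just 200 μL, and about 10 μg of dissolved lime or calcium sulfide would give around 1 mM. Buffer should absorb that much, though tens of times more could matter. Such release would be real activity of the finish, so it limits my explanation without changing the ranking.

I would conclude that the finished blend lowers viable suspended counts by about one log, MoS2 lowers them modestly, and hydroxyapatite does little. The blend clearly beats the roughly 57% expected from multiplying the separate effects, so it is the finish to take forward. Claiming killing would need a time-zero comparison and recovery of attached cells, and claiming a specific hydroxyapatite–MoS2 interaction would need a sulfur-treated hydroxyapatite control.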